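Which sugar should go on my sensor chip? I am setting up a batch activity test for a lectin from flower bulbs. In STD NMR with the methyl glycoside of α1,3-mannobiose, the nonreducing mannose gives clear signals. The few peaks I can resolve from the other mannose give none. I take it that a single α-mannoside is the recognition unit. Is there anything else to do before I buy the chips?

Calling one mannose the recognition unit could leave your motif a whole sugar short. STD detects nonexchangeable ligand protons within about 5 Å of protein protons. The second mannose might bind through hydroxyls, whose protons exchange away in D2O, or near protons hidden in the crowded ring region. Even the proton at the linkage position can miss the contact.

Such contacts matter when binding is weak. With ligand in excess, occupancy is [L]/([L] + Kd). For illustration, losing 1.4 kcal/mol takes a Kd of 5 mM to about 50 mM, reducing occupancy at 2 mM from 29% to 4%.

Nobody can tell from your spectrum whether this applies, and there is little evidence on how common it is. You can find out as follows.

1. Reprocess your data as STD = (Ioff − Ion)/Ioff, using the off- and on-resonance intensities. List overlapped protons as undetermined.
2. Obtain methyl α-mannoside and a linkage isomer, such as the methyl glycoside of α1,6-mannobiose.
3. Measure both alongside your original ligand under identical conditions. Begin with 25–50 µM lectin, 1–2 mM sugar, 2 s saturation and 285–288 K.
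4. If the disaccharides have distinguishable peaks, you can mix them so that the original serves as an internal positive control. Rerun a silent isomer alone, because it may have been outcompeted.
5. Read the three results together. If everything binds, one mannose suffices, though perhaps with a different affinity. If only the original binds, the second mannose and its linkage probably matter. If the isomer alone fails, suspect steric hindrance. If the monosaccharide alone fails, suspect further contacts that either linkage permits.
6. Verify by competition, affinity measurement or a complex structure. Loss of signals with a folded, site-blocking mutant would support specific binding.

Describe any negative as no detectable binding at the concentration used. A tight ligand that dissociates slowly can also give no STD and needs another assay.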